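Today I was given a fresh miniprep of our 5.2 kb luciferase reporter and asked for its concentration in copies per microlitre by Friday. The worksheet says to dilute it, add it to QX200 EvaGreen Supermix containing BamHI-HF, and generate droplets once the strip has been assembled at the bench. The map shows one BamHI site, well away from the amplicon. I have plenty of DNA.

I can't assume this plasmid will be linear when it enters the droplets. BamHI-HF can leave it mostly supercoiled in this mix at room temperature, and poor amplification would lower my count. That warning has little replication behind it, so I'll run a gel. I'll hold 140 ng of plasmid with 5.5 U in 22 µL of 1× supermix for 15 minutes, once on the bench and once at 37 °C. Uncut plasmid and an ordinary buffer digest will mark the supercoiled and linear positions. I'll adopt whichever treatment shifts the DNA to 5.2 kb, probably the warm one.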